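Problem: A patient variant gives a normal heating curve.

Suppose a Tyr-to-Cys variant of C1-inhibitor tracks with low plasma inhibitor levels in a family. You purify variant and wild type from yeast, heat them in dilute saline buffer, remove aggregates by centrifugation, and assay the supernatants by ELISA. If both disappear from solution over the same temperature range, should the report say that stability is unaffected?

Writing "stability is unaffected" would stretch a result from one medium to all others. Yeast-expressed Arg378Cys C1-inhibitor can look normal in buffer yet be less heat-stable than wild type in 30% Ficoll, possibly from crowding or Ficoll's chemistry. Your variant might do likewise. Given the family evidence, heat both proteins for two hours across your temperatures, with and without 30% Ficoll. Try equalising Ficoll before spinning, and compare soluble antigen with matched 4 °C samples. Confirm any gap by native PAGE. If neither medium shows one, test activity and secretion at 37 °C.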